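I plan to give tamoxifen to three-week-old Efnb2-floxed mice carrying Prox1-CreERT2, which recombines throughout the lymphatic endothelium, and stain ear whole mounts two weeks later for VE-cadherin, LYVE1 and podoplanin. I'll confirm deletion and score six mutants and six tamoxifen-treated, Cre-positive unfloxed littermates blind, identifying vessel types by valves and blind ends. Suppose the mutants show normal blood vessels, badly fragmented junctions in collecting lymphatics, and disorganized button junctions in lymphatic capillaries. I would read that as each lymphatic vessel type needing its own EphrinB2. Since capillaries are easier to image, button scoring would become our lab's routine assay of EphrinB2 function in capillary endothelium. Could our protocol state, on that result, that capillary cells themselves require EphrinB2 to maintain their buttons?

Your controls cover tamoxifen and Cre toxicity, and using valves and blind ends protects you if LYVE1 expression shifts. Normal blood vessels also make a blood vascular cause unlikely. So I would believe that losing lymphatic EphrinB2 caused both defects. What I'm wondering is whether the capillary defect has to originate in the capillaries.

They drain into the collectors, and in this scenario the collectors are badly damaged. Leaky collectors return lymph to the tissue, and since EphrinB2 also supports valves, there may be reflux too. The capillaries could then experience altered flow, distension, surrounding edema and inflammation. Buttons respond to that environment, so even a genetically normal capillary might lose its tidy pattern.

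Is there enough time for that? Recombination and protein loss should take a few days. Once drainage falters, fluid loading changes within hours, and junctions can remodel over hours to days. That could leave a week or more for secondary damage before you look. The ear is also still growing between three and five weeks, so some disorder could reflect disturbed button maturation as well as failed maintenance.

Would anything in the plan separate a local requirement from a drainage effect? Confirming deletion shows that capillary cells lost the gene, but both explanations predict that. Both also predict the same images, however many mice you score. And the distinction matters for a routine assay, because a treatment that repaired collectors could improve button scores and be misread as restoring EphrinB2 function in capillaries.

What we need is mutant and normal capillary cells sharing the same drainage. A low tamoxifen dose could give sparse deletion while leaving the collectors working. If buttons deteriorated specifically around deleted cells while nearby intact cells kept theirs, that would support a local requirement. Normal buttons throughout would favor a secondary effect, although neighbors might also be compensating.

So I wouldn't put that statement in the protocol on this result. I'd write that deletion throughout the lymphatic endothelium disrupts collector junctions and capillary buttons. Before adopting the capillary assay, I'd run the sparse deletion once buttons have matured, identifying EphrinB2 loss cell by cell and checking with a tracer that drainage remains intact.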